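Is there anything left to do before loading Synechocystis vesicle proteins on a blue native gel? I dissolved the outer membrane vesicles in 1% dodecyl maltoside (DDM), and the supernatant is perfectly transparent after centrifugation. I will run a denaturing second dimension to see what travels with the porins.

Most people would add dye and load, but even transparent vesicle extracts can smear enough to hide complexes, possibly because dissolved lipid survives centrifugation. First dilute yours roughly tenfold in cold native sample buffer with 0.5% DDM, then reconcentrate to its original volume on a 100 kDa regenerated cellulose ultrafilter. Avoid lower cutoffs, which concentrate detergent micelles too. Recheck the protein concentration and add dye last. The benefit is not established for cyanobacteria, so run an equal amount of unwashed protein alongside and see which gives sharper, vertically aligned spots.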